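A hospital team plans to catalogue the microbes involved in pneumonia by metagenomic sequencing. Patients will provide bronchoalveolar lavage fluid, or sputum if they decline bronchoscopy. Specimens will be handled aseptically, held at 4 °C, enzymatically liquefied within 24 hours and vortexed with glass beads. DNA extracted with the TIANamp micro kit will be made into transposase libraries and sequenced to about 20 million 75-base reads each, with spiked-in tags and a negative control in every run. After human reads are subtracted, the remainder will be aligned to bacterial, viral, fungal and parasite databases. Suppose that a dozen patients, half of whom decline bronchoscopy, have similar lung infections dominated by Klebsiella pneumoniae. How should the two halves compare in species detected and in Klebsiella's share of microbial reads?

The infections are similar, but the specimens travel different routes. Lavage largely bypasses the mouth, whereas sputum collects saliva carrying roughly 100 million bacteria per millilitre, enough to rival the pathogen. Aseptic handling cannot prevent this, human-read subtraction leaves that DNA behind, and negative controls reveal only laboratory contamination. Oral organisms will therefore lengthen the species list and dilute Klebsiella's reads.

Both halves should show Klebsiella, but the sputum half should yield more species, including oral Streptococcus, Prevotella, Veillonella and Neisseria, and a lower, more variable Klebsiella share, reflecting how the specimens were collected.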